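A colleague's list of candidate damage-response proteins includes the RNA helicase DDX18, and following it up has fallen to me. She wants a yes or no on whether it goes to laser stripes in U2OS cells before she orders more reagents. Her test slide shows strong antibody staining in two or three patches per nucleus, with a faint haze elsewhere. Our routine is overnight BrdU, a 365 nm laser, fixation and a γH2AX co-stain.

Those patches look like nucleoli, which I'll confirm with a marker. If they dominate, our routine could give her a false no, because faint stripes get lost beside them and little protein may be free to travel.

For EXOSC10, the remedy is to shift it into the nucleoplasm with an hour of 40 nM actinomycin D before the laser. That benefit is known only qualitatively, in HeLa cells, so DDX18 in U2OS needs its own pilot. I'll try doses around 40 nM on undamaged cells and take the lowest that drains the nucleoli and fills the nucleoplasm.

The aim is to inhibit RNA polymerase I selectively. EXOSC10 recruitment suffers when polymerase II is inhibited, and this helicase might behave likewise, so I'll verify nucleoplasmic transcription with ethynyl uridine.

Then I'll stripe pretreated and untreated dishes, include a 30-minute fixation, and count the share of γH2AX stripes carrying DDX18. A dish given only the drug will reveal any γH2AX it causes. If she moves on to repair assays, the drug stays out.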